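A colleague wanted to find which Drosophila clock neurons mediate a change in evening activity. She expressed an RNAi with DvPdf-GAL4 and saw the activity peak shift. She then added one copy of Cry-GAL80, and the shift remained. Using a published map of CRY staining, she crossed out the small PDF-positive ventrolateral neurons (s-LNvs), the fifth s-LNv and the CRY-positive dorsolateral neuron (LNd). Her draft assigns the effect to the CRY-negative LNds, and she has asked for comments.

Treat these flies as having knockdown in PDF neurons plus CRY-negative LNds, and confirm that pattern before assigning the effect.

One copy of Cry-GAL80 blocks this driver in the fifth s-LNv and the CRY-positive LNd. The four PDF-positive s-LNvs keep expressing despite containing CRY, and the roughly three CRY-negative LNds appear to do so too. The map therefore removes six of these nine cells per hemisphere, while the cross removes only two. GAL80 inhibits GAL4 by binding it, so strongly driven cells can escape.

I suggest the following steps.

1. List each cell group with its driver strength and whether CRY is detectable.
2. Provisionally expect loss where CRY is present and driving is moderate, and retention where CRY is undetectable. Flag the most strongly driven cells as possible escapers.
3. Image UAS-GFP in the experimental genotype, at the same GAL80 copy number, beside siblings lacking GAL80. Co-stain for PDF and for PER or CRY, so that cells can be identified without GFP.
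4. Score fibres as well as cell bodies, since one missing cell is within counting variation. Expect the fibres of the fifth s-LNv and CRY-positive LNd to vanish while the neighbouring PDF-positive dorsal projection stays green.
5. To exclude PDF neurons, add Pdf-GAL80, which does block this driver there, or try a second Cry-GAL80 copy. Then image again.
6. Repeat the behaviour and interpret it from the observed pattern. A shift that survives verified silencing of PDF neurons would support the CRY-negative LNds.

Had Cry-GAL80 abolished the shift, that would have pointed to the two CRY-positive evening cells. Its survival leaves PDF neurons as candidates.

The expected pattern rests on qualitative imaging and is better supported for s-LNvs than for CRY-negative LNds. A low ratio of GAL80 to GAL4 is the likely but unmeasured explanation, and other drivers, insertions or dosages need their own check.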